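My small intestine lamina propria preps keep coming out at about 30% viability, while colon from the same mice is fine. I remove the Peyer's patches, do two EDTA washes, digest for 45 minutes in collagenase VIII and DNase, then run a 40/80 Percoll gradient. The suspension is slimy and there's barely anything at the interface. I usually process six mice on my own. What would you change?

My best bet is overdigestion, made worse by leftover mucus and time spent waiting. Small intestine deteriorates much faster than colon, and mucus plus DNA from dead cells traps the survivors before they reach the interface.

Cut the digest to 15 to 20 minutes at 37°C, starting with 0.5 mg/mL collagenase VIII and 0.1 mg/mL DNase I in prewarmed medium. Strain released cells into cold medium with 10% serum, and give only the remaining pieces another ten minutes in fresh enzyme.

For the mucus, open and rinse each gut immediately, trim all fat, and roll it gently on damp paper towel. Add a ten-minute wash in 1 mM DTT before the EDTA. Rinse twice afterwards, since carried-over EDTA inhibits both enzymes.

Drop to two or three mice per batch, culling each as you're ready and holding cleaned tissue in cold medium with serum.

Next time, split one intestine between 20- and 45-minute digests and check viability before and after Percoll. If only the short digest is healthy, you have your answer. If both are poor despite quick handling, try another collagenase lot or collagenase D. If cells disappear on the gradient, check that it's isotonic and run at room temperature without the brake, or simply pellet through 40% Percoll.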